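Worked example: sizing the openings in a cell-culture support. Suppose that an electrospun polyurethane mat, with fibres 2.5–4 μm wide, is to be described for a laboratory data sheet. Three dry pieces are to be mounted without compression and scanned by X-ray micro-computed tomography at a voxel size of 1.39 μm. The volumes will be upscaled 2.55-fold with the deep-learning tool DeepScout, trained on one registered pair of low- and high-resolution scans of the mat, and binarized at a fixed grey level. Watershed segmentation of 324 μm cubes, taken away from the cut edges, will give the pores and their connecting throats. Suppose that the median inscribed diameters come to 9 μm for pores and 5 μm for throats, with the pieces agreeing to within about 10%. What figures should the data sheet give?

If the figures proved wrong despite three agreeing pieces, the cause would be something all three shared. The main candidate is the placement of the fibre surface, since one trained network and one grey level set it in every volume. Fibres span only two to three original voxels, so blurring or a poor threshold could thicken or thin them consistently.

The size of that error can be bounded roughly. The upscaled voxel is about 0.55 μm, and misplacing each wall by half to one such voxel changes an opening's diameter by about 0.5–1 μm. That is roughly 10% of a pore and up to 20% of a throat. A seriously different answer would require walls displaced by a micrometre or more, making the fibres appear about 2 μm too thick or thin. Such an error is unlikely with a reasonable threshold and would be obvious against the known 2.5–4 μm widths.

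A second possibility is that the network invents or erases structure. However, it is trained on a real high-resolution scan of this same mat, and the median pores and throats already span about 6.5 and 3.6 original voxels. It is therefore refining openings that the scan detects. Gaps below roughly 3 μm remain uncertain, which limits claims about the fine end of the distribution more than it limits the medians.

The data sheet should give a median inscribed pore diameter of about 9 μm and a median inscribed throat diameter of about 5 μm, for the dry, uncompressed mat, with three pieces agreeing to within about 10%. It should state the method: micro-CT at 1.39 μm, 2.55-fold DeepScout upscaling, fixed thresholding and watershed segmentation of 324 μm cubes. The 10% should be labelled as variation between pieces, and the diameters should be quoted without decimals.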